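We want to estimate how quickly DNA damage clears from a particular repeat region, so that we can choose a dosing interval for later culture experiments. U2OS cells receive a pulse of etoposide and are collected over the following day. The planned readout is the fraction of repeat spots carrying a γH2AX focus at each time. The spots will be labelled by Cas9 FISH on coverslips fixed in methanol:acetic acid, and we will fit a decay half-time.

A focus is scored only if its histones are present when antibodies arrive and its label remains visible afterwards. Ignoring chance overlap, the observed fraction is F(t) = q(t) × D(t), where D is the true damaged fraction above baseline and q is the detection probability. For exponential repair at rate k,

ln F(t) = ln D(0) − kt + ln q(t).

The slope gives k, and the half-time ln(2)/k, only if q stays constant. Acid applied first extracts histones, and mild damage becomes almost invisible. Thus q falls as repair proceeds, making clearance look too fast.

Protect q by staining first, since completed staining survives acid without crosslinking. Fix in methanol for 5 minutes at −20°C, block, and finish both primary and fluorescent secondary staining. Then apply 1:1 methanol:acetic acid for 20 minutes at −20°C, wash and perform FISH at 37°C.

Counts should persist, although contrast and measured overlap can fall, so set thresholds on fully processed cells. Because laboratories report mixed results, check early and late focus counts against methanol-only coverslips before fitting.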